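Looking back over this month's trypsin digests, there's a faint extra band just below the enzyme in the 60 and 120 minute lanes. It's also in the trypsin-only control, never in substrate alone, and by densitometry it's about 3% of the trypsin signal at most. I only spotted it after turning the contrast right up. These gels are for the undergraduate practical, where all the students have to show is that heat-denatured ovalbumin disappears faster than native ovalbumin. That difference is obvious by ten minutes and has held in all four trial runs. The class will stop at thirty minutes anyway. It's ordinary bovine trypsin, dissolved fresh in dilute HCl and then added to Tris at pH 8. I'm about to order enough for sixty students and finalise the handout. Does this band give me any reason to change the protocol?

No, go ahead and order, and keep the protocol as it is. The band is almost certainly a trypsin autolysis product. Trypsin slowly digests itself at pH 8, which explains why the band appears late, runs just below the enzyme and turns up in the trypsin-only control but never with substrate alone.

It has no bearing on what the students need to show. It is at most 3% of the trypsin signal, you only see it well after the class will have stopped, and the difference between native and denatured ovalbumin has been clear by ten minutes in all four runs. There's no need to add calcium or pay for sequencing grade enzyme.

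For the class, keep the stock in dilute HCl on ice and have students add it to the Tris only when they start their digests, since autolysis is minimal in acid. Order the same product you used in the trials, ideally from one lot, with perhaps 25% extra for spills and repeats.

The handout needs no changes either, though it helps to label trypsin at about 24 kDa and ovalbumin at about 45 kDa so that nobody mistakes the enzyme for a digestion product. If a student does spot a faint extra band, demonstrators can explain that trypsin is a protein too and can cut itself.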